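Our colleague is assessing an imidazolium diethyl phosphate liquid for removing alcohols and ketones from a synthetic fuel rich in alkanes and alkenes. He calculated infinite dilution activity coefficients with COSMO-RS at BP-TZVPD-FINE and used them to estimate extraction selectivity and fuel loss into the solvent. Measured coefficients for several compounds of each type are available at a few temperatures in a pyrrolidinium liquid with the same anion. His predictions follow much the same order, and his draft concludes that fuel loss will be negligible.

The conclusion about fuel loss is not yet supported. A sparingly soluble hydrocarbon dissolves roughly in proportion to 1/γ∞, and FINE can overstate alkane γ∞ in diethyl phosphates by an order of magnitude, especially for long chains. Losses could thus be about ten times his estimate, with selectivity correspondingly poorer. Matching the order says little about scale.

More expensive quantum chemistry does not guarantee improvement, probably because the interaction model is the weaker link. He should revise the work as follows.

1. Provisionally assign the hydrocarbons to BP-SVP-AM1. This cheapest level usually gets nearest, although it reads low, and BP-TZVP reads lower again. Retain FINE for alcohols, ketones and any ethers, where it does best.
2. Prepare every solute and ion at each of the three levels. For BP-SVP-AM1, optimize with AM1 and then run BP/SVP COSMO single points. Do not reuse FINE files under another parametrization.
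3. Put the predictions on the ion-pair basis. With ions entered as separate components, divide γ∞ by two, after checking that the software has not already done it. An error here can change the winner.
4. Predict the measured pyrrolidinium values at every level. For each family, take the mean of ln(predicted/measured) to see the direction of bias, and select the level with the smallest root mean square of that quantity. Percentage scores flatter underestimates because those are capped at 100%.
5. Plot predicted and measured ln γ∞ against 1/T before recommending an operating temperature. Some predicted slopes may point the wrong way.
6. Recalculate the extraction, using measurements for his own liquid wherever he can obtain them. See whether the conclusion survives the remaining bias, which is around a factor of two.

For an imidazolium cation, this ordering of levels is only a starting assumption, and other groups' findings are mixed. Measuring an alkane and an alcohol in his actual solvent would be a useful check.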